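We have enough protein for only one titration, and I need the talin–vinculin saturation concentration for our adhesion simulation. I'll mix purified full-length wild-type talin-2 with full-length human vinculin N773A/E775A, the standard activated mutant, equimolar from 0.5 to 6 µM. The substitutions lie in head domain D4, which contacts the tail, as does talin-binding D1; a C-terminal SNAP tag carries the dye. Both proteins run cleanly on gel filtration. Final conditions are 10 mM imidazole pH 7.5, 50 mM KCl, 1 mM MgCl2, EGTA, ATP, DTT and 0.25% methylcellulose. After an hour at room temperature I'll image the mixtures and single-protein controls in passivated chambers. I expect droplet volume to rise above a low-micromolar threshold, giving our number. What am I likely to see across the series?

Droplets need each molecule to link to several partners, so the question is how many binding sites will be exposed. Talin has about eleven vinculin-binding helices, but they are buried within rod bundles, and the full-length protein also folds into an autoinhibited form, favoured at low salt. Your mixture supplies no force or activating membrane to open it. That leaves vinculin to capture those helices during their brief exposures.

Can this mutant do that? Its tail is held by both D4 and D1. N773A/E775A weakens the D4 contact but leaves the D1 contact intact, and that is the one competing with talin binding. The mutant can therefore count as activated towards an exposed helix while still binding closed talin poorly. Even an occasional complex would not make a network, which also needs bridging, for example through freed vinculin tails associating.

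Low salt and methylcellulose could help weak complexes condense, but I would not expect mild crowding to overcome autoinhibition in both partners. Clean gel filtration argues against pre-existing aggregates without showing that the proteins bind each other.

You are therefore most likely to see diffuse fluorescence from 0.5 to 6 µM, much like the single-protein controls, with few or no droplets. That would only place any threshold above 6 µM under these conditions, leaving your simulation without its number.

I would hold back the full titration and first image one minimal-volume 6 µM mixture after an hour. If droplets form, run the series. If it stays uniform, as I expect, save the remaining talin for vinculin with the D1–tail contact weakened as well, treating any resulting threshold as specific to that activated pair.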